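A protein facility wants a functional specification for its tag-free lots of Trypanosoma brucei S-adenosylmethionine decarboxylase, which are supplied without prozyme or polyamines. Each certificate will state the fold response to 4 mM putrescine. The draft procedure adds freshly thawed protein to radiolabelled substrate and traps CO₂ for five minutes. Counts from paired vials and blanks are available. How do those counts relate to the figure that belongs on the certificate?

Counts integrate the rate. If activation approaches completion as 1 − exp(−kt), averaging over an assay of length T gives the fraction of the increase captured:

F = 1 − [1 − exp(−kT)]/(kT).

A hypothetical 30-minute half-time gives only 6% here. Prior exposure for time P multiplies the shortfall by exp(−kP), so two hours raises F to 94%.

Putrescine does appear to act slowly on this enzyme, even at millimolar levels. Therefore preincubate both vials, one with putrescine, for about two hours at 37°C, and add substrate last. Basal activity reportedly stays constant. Since k is unknown, verify the plateau by varying P.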